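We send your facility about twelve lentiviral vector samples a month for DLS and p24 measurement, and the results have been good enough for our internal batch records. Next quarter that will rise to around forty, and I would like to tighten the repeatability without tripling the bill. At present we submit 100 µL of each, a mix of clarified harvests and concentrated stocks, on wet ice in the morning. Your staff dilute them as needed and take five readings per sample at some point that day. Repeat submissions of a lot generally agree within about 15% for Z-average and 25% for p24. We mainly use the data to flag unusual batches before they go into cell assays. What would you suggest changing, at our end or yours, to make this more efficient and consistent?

I'd batch the p24 weekly and reserve DLS for concentrated stocks, since harvest readings largely reflect serum proteins and vesicles.

At your end, submit two 20 µL p24 aliquots, frozen once at −80°C, labelled with sample type, buffer, serum content and expected concentration. Send another 50 µL of each stock fresh on ice for DLS. Aliquots of one reference lot would also let us track drift.

At ours, we should fix the dilutions and diluent for each sample type, since serum, pH and calcium can change how much VSV-G vector clumps, shifting both size and p24. We should also run p24 in duplicate with your reference on every plate, and take three DLS readings within two hours of arrival. Fuller plates should save the most, so ask us for per-plate pricing.

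Let's run ten samples both ways first, then set separate flag limits for harvests and stocks, retesting only outliers from the spare aliquot.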